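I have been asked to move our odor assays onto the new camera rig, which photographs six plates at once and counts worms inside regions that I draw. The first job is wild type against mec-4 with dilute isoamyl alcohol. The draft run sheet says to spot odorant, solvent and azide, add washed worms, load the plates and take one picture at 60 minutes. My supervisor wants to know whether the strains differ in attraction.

The camera changes the counting, but I am still washing the worms, and washed mec-4 animals clump for about 15 minutes. Wild type would follow a fresh gradient while the mutants sat through its best part, which should make them look less attracted. Masking the origin in the image cannot give them that exposure back, and neither can a later picture.

So I need to change the run sheet. I will center the worms on bare, unseeded plates, blot them and wait 15 minutes. A preview image will show whether they have separated. If they need longer, both strains get longer. Only then will I spot 1 µL each of odorant and solvent on opposite sides. Five minutes later, each spot gets 1 µL of 1 M azide, which would have caught wanderers if present from the start.

After 2.5 hours at 20°C, I will count paralyzed worms in two equal regions, calculate (odor − control)/(odor + control) and record the fraction trapped. The bias is inferred and its size unknown, so I could run both schedules side by side.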